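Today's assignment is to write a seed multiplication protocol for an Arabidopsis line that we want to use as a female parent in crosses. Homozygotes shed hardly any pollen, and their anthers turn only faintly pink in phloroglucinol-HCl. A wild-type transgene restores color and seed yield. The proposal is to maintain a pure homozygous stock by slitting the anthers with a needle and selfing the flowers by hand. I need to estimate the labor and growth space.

A needle will help only if usable pollen is waiting inside a closed anther, and we have established neither condition. Faint pink mostly means that few coniferaldehyde residues are reacting. The wall could still be lignified and open perfectly well over dead grains. The transgene does not settle this, since it could restore wall chemistry and pollen survival separately.

Before costing anything, I will run these checks beside wild type on at least three plants each.

1. I will find out whether there is anything to slit. Toluidine blue sections of buds and fresh flowers at stages 11 to 13 should normally show the septum open at 12 and the stomium at 13. A full anther at stage 11 will not reassure me, because grains can disappear later.

2. I will find out whether there is anything to collect, by putting unbroken anthers in Alexander stain. Purple grains contain cytoplasm, while flattened green shells have aborted.

3. I will germinate any survivors in vitro and use DAPI to see whether they have the expected three nuclei.

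4. For the stock description, I will record confocal autofluorescence from cleared endothecium with identical settings, using 405 nm excitation and 420–530 nm collection. A weak signal would support reduced lignin deposition. A normal one would suggest changed composition, pending chemical analysis.

5. I will pollinate mutant pistils with wild type, since a female defect would undermine our intended use. I will also cross heterozygotes to wild type in both directions, watching for fewer than 50% heterozygous offspring as a sign of gametophytic effects.

The first two checks determine the protocol. Functional pollen in closed or late anthers makes hand selfing worth costing. Aborted pollen in normally opening anthers makes slitting pointless, and I would budget for maintaining heterozygotes and genotyping their progeny.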